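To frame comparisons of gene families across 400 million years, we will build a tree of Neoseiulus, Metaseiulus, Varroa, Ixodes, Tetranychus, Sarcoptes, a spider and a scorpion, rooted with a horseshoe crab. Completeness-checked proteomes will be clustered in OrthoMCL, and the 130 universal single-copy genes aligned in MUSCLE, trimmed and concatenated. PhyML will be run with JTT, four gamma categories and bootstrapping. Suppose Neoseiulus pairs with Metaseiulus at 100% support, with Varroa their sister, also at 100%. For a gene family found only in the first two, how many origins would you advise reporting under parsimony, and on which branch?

Let's draw Neoseiulus and Metaseiulus as a pair, put Varroa just outside them, and mark the family present at those two tips alone. One gain before the pair splits costs one step. Separate gains cost two, and a gain before Varroa branches off also costs at least two, because it needs a loss.

Now we ask whether our proteins suit the method that drew the tree. JTT was estimated from closely related sequences across a broad collection of proteins. Using it assumes that one set of amino acid preferences serves all sites and lineages, with gamma categories allowing only for differences in rate. Our conserved single-copy proteins are reasonable material, but across 400 million years, fast-evolving mites can show saturation and compositional drift. Long branches could then attract, even with 100% support. That is a real concern for whether Tetranychus and Sarcoptes belong beside the tick and its relatives. To alter our count, though, it would have to have created the Neoseiulus and Metaseiulus pair. Both are phytoseiids, their split is comparatively shallow, and Varroa is another mesostigmatan outside that family, so the grouping agrees with morphology. Rearranging the deeper branches only shuffles tips that all score absent.

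We should also consider that OrthoMCL relies on recognizable sequence similarity. A rapidly evolving family could have distant homologues that fall into other clusters. That limits a claim that the gene arose from scratch, but the family as we have defined it still maps to the same branch. Simple omission from one proteome is possible, although the completeness checks make it an unlikely explanation for any given family.

We should report one origin, on the stem branch leading to the common ancestor of Neoseiulus and Metaseiulus, after its separation from the Varroa lineage and before those two diverged. No losses are required.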